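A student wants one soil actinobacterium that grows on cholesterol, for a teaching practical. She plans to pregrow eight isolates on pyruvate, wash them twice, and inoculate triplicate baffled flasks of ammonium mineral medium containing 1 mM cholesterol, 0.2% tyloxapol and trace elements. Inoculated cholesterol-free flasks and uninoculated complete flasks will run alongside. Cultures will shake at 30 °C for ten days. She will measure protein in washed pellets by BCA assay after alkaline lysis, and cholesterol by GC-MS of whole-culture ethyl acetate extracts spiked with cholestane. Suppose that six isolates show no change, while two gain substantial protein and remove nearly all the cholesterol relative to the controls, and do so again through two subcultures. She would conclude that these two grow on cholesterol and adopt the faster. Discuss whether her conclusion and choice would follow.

Cholesterol is not the only carbon in these flasks. Tyloxapol at 0.2% supplies about 2 g per litre of organic material, against roughly 0.4 g of cholesterol, and some soil actinobacteria attack surfactants. However, the inoculated cholesterol-free flasks contain it too, so growth on detergent alone would appear there. The same comparison covers residual pyruvate and stored reserves, which would also dwindle through two subcultures.

Cholesterol can disappear from solution without being consumed, because it precipitates and sticks to glass and waxy cell envelopes. Extracting the whole culture recovers suspended and cell-bound material, while the uninoculated flasks account for abiotic losses and the detergent's effect on extraction. Cholestane corrects for much of the remaining handling loss. A cholesterol oxidase could remove the parent peak merely by making cholestenone, but that conversion provides no carbon for biomass and would not explain repeated, substantial protein gains.

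The protein signal deserves its own scrutiny, since lipids, peroxide and reducing metabolites can produce colour in the BCA assay. Washing removes soluble interferents, and any contribution from pelleted cholesterol would appear in the uninoculated flasks. Alkaline lysis may release protein unequally from different isolates, but that mainly distorts comparisons of yield, rather than each isolate's gain over its own control. Cholesterol might conceivably enable growth on tyloxapol while being transformed itself, but this is a strained explanation beside straightforward sterol use.

Her claim is also suitably modest. Growth on cholesterol does not require complete degradation of the rings, and it would not matter if the detergent had inhibited some of the other six, since she needs only one success. Even a mistaken ranking of two similar growers would leave her with a usable organism.

I am confident that the risk of a false conclusion is low, because biomass gain and substrate loss occur together, relative to suitable controls, and persist on transfer. She should go ahead as planned and adopt the faster isolate.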